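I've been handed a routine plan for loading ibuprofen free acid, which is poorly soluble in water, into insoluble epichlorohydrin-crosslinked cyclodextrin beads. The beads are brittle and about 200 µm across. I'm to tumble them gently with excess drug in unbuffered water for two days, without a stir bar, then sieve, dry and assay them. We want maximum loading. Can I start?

Bead breakage is what everyone would query, but gentle tumbling avoids grinding them.

What bothers me is asking a solid network to fill from a bath containing so little dissolved cargo. Uptake can be meagre in that arrangement despite good affinity, probably because undissolved material has no way in.

The beads would see only a trace of my ibuprofen at any moment, so I suspect I'd underestimate what they can hold. Carbonate nanosponges can load about ten times more by soaking in concentrated ethanol solution and filtering than by aqueous stirring and freeze-drying the supernatant. My polymer is different and I already keep the solid, so I can't borrow that number.

I'll screen before starting. If the beads stay intact and unsticky in absolute ethanol, I'll tumble them at 5 mg/mL with 10 mg/mL drug for 48 hours in that solvent, in 50% ethanol and in water. I'll recover all three identically, dry for three days at 25 °C, inspect for surface crystals, and let the measured loading pick the solvent.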